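A yeast geneticist naturally assumes that a gene repressed by glucose does nothing. Yet a gene for a potent enzyme can stunt growth even then, probably because a few molecules are still made and each modifies many targets. Whenever a product is powerful enough, the trickle through a closed switch can matter.

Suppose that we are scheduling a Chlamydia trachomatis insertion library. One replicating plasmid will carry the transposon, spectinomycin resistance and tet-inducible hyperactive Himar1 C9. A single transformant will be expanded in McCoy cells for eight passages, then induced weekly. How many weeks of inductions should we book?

The schedule depends on a powerful enzyme staying idle for many generations, during which any slight harm compounds. The tet switch corresponds to glucose repression, and C9 to the yeast enzyme. In Chlamydia, C9 transformants can fail to appear or, even with an added riboswitch, vanish within about four to six passages, probably because early transposition destroys plasmids and disrupts essential genes. There may be nothing left to induce. The yeast worker can reinterpret a plate as low expression, but we must change the construct.

Choose the most active enzyme that the host can carry throughout production. C9 comes first for brief expansion on a temperature-sensitive plasmid, but here start with the intermediate E137K variant under both tet and theophylline riboswitch control. Passage it under selection beside empty vector for the whole intended period. Then book independent inductions until the pooled count of unique chromosomal junctions plateaus at adequate sequencing depth.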